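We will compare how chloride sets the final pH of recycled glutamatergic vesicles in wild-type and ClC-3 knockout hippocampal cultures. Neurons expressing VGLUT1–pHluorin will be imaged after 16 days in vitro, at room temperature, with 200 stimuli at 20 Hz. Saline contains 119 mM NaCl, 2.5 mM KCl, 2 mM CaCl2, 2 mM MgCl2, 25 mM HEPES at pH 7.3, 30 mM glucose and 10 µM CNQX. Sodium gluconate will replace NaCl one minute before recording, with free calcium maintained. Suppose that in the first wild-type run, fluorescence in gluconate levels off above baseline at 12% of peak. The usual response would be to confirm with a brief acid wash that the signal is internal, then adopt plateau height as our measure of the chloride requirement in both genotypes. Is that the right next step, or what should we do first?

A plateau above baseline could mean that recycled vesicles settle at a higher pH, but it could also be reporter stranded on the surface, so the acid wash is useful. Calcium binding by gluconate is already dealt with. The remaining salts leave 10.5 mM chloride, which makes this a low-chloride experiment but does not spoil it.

Each retrieved vesicle also traps 25 mM HEPES, a concentration chosen for the bath. Would you get the same 12% had you chosen another? If the pump runs until it reaches a set pH, extra buffer only delays arrival. If low chloride instead limits how many protons it can deliver, the amount of buffer determines where the pH stops. Using the same HEPES in both salines does not distinguish these cases, and the signal would be internal in either.

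I can reason as far as those alternatives, but which way the neurons behave is something only experiments could establish. In glutamatergic vesicles in culture, the endpoint does become sensitive to buffer when gluconate replaces chloride. With little HEPES they reacidify fully, though still slowly. A difference in plateau between genotypes could therefore be specific to your saline.

Before adopting it, repeat the wild-type chloride and gluconate runs in 5 mM HEPES alongside 25 mM, keeping pH and osmolarity constant. I expect the plateau to disappear at 5 mM. If it does, use the slowing of acidification as your chloride measure in both genotypes, fitting the decay of the signal that remains during a pH 5.25 wash applied immediately after the train.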